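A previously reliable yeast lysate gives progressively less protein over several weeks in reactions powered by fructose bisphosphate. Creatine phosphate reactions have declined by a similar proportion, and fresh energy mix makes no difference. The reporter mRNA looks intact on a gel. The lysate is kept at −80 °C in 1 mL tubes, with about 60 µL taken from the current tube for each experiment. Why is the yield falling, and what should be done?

The lysate is most likely being damaged by repeated freezing and thawing. At 60 µL per experiment, each 1 mL tube goes through about sixteen cycles. The similar decline with both energy systems points to the shared translation machinery.

Thaw an untouched tube from the same batch and compare it with the current one, using the same mRNA and mix. During that first thaw, divide the remainder on ice into single-use portions of about 65 µL, snap freeze them in liquid nitrogen and return them to −80 °C. If the untouched tube restores the yield, retire the old one and repeat any important comparisons made across those weeks.

If both tubes are poor, try freshly made mRNA, since a gel can miss modest damage, and check the detection reagent with a known reporter sample, particularly if you use luciferin. Replace the amino acids and DTT too if they are separate from the energy mix.

Should none of that help, check the freezer log for warming and prepare new lysate, storing it in small aliquots away from the door. A standard reporter reaction in every run will reveal any future drift early.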